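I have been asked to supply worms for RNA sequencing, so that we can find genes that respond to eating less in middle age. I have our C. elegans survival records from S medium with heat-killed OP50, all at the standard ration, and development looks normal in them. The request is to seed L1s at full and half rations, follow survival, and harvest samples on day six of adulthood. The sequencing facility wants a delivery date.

I will grow every larva on the full ration, then wash the young adults and divide them between the two food levels. Our records show only that the full ration is enough. Heated bacteria can leave so little to spare that halving them sends larvae into dauer arrest, and I would then be sequencing larvae against adults and calling the difference a diet response. Evidence for that cutoff is slim, so if restriction from hatching is essential, I will check that nearly all larvae mature on half rations of our batch before promising a date.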